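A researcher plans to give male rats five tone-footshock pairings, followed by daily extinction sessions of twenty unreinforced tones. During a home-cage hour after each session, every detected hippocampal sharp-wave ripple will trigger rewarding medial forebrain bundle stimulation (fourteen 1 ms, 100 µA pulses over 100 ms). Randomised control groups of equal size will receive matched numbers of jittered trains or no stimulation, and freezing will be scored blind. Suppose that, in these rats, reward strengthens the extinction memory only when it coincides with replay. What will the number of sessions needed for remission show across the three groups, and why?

I picture a rat returning to its cage after twenty tones. It explores, grooms, settles and perhaps sleeps. Ripples appear during quiet waking and slow-wave sleep, and some carry replay of the recent session. Each detected ripple brings reward within tens of milliseconds, while that activity is continuing or its synaptic trace is fresh.

Could the trains wake the rat and alter memory through sleep instead? Medial forebrain bundle stimulation can be arousing, but brief, modest trains need not end sleep, and awake ripples also carry replay. Arousal would have to suppress most ripples, or differ greatly between the stimulated groups, to change the ordering. Jittered rats receive the same number of trains, and everyone has the rest of the day to sleep, so I expect a small effect.

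I also wonder whether jittered trains will hit replay by chance. At roughly one ripple every two to five seconds, with an overlap window of about 200 ms, only some 4 to 10% would. That could give a slight benefit, but it is far below the pairing that triggered rats receive.

Under the stated assumption, I expect the ripple-triggered group to reach remission in the fewest sessions, with the jittered and unstimulated groups taking longer and resembling each other. All three extinguish through unreinforced tones, but only the triggered rats consistently have replay rewarded, so they carry more extinction into each following day.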